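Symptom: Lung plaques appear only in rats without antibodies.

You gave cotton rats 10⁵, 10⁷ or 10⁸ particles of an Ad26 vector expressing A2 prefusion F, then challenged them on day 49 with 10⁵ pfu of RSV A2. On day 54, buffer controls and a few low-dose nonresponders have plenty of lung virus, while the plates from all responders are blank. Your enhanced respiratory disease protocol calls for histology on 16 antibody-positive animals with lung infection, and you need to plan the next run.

Against the matched strain, lung protection from this vaccine is close to all-or-none, so a rat that seroconverts is almost always protected. Moving to 10⁶ pfu of A2 will barely change this and tends to add background alveolitis.

Change the strain and the vaccine dose together. Use 10⁵ pfu of RSV B Wash 18537 on your existing schedule, and place most rats at 2×10⁵ to 6×10⁵ particles, weighted toward the bottom. From 10⁶ particles upward, cross-protection removes nearly all breakthrough.

That window rests on one vaccine and one B strain, so pilot your lot in two- to threefold steps, aiming for about three quarters seroconversion. Divide 16 by the fraction that have both prechallenge antibodies, binding or neutralizing, and lung plaques. If a third qualify, allow 48 rats plus spares. Retain a protective-dose group too.

Verify that formalin-inactivated vaccine gives significantly more alveolitis than buffer or prior infection. Compare infected responders, protected responders and infected nonresponders individually with those three controls, since pooling can conceal a modest increase.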